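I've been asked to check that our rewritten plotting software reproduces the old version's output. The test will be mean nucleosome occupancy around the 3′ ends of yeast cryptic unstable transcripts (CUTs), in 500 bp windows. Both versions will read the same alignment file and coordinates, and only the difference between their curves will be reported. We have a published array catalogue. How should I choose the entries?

This involves averaging over somebody else's classification, which makes me pause. When a group contains members that don't belong, its mean can hide real features or display theirs. CUTs are supposed to accumulate without the nuclease Rrp6, yet about a fifth of array entries fail an RNA-seq retest. Those supply most of the average's 3′ dip, probably because they are misclassified.

That dip may well appear in my curves. To mislead me, though, it would have to become a claim about CUTs. I'm only asking whether two programs agree, and any doubtful entry goes into both.

I'll use the whole catalogue as published, with no retesting. I'll give both versions identical settings, subtract the curves position by position, and investigate any difference beyond rounding error.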